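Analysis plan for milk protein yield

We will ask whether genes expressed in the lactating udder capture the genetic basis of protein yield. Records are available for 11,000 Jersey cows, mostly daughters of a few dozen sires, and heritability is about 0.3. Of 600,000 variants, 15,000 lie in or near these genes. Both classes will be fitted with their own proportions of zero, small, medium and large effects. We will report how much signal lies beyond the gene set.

These closely related cows share long haplotypes, and unannotated variants outnumber annotated ones 39 to one. Small annotated effects therefore have many outside substitutes. BayesRC could fit hundreds or thousands of outside effects even if the gene set were complete, so raw counts will not answer our question.

1. We will tabulate mean counts by class and component across independent chains. Neither agreement between chains nor a plausible total will be taken to validate the split.
2. As the deciding analysis, we will simulate phenotypes on all 11,000 cows at heritability 0.3, with classes unchanged. We will place 0%, 10%, 25%, 50% and 75% of causal variants outside and refit replicates.
3. We will report every scenario that reproduces our table. A match at 0% will mean that the counts establish no outside contribution, without proving complete capture. Outside counts and variance will be discounted only if simulated leakage is substantial.
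4. We will sum inclusion probabilities over 50 kb windows, treating well-supported large outside effects in weak linkage disequilibrium with the gene set as stronger evidence of missed loci.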